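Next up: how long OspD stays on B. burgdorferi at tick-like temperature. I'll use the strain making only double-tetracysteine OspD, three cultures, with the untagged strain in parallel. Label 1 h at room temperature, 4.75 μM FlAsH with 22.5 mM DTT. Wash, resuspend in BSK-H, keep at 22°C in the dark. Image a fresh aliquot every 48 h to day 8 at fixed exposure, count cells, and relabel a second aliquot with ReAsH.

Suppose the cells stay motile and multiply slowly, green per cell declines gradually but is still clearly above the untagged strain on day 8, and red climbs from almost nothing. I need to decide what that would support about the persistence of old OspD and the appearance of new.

Let's draw two pools. Green marks OspD present during the pulse, and red marks tags available at each later sampling. Green per cell can fall through division, shedding, degradation or loss of dye, so we need to ask which of those would alter our reading.

Dye loss is the awkward possibility, because it could lower green while freeing old tags to turn red. To explain the pattern, a substantial fraction would have to come off. But FlAsH is held by four arsenic-sulfur bonds, and stripping it efficiently generally takes strong dithiol competitors. Our label formed in 22.5 mM DTT, and the mostly monothiol content of BSK-H is a much gentler challenge. We also keep cultures cool and dark and image fresh aliquots, so bleaching doesn't accumulate. Some loss over eight days is possible, but it is unlikely to dominate, and it would make us underestimate persistence. It cannot create green above the untagged control.

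Could red instead be old OspD that the pulse missed? If that pool were large, we should see substantial red at the first relabelling. Starting near zero tells us that accessible tags were essentially filled and that ReAsH doesn't readily displace FlAsH during staining. Motile, multiplying cells then give us an obvious source of new tags.

Division does matter when we interpret the decline, since just two doublings would quarter green per cell with no protein destroyed. We have the counts, so we can multiply background-subtracted mean green by the fold increase in cell number. A roughly constant product points to dilution, while a falling one indicates additional loss of protein or label.

We can conclude that some original OspD remains cell-associated for at least eight days at 22°C in culture, while newly made OspD accumulates. The gradual fading is probably largely dilution by growth, so we shouldn't quote its uncorrected rate as a degradation half-life.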